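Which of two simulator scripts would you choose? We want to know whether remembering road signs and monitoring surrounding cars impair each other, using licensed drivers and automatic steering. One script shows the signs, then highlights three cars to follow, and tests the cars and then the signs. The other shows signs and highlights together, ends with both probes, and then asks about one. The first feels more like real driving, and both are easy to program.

Ask whether either script makes one task an interruption of the other. When that happens, the interrupted task tends to show the damage, probably because the interruption receives priority, and the interrupting task can look immune.

Your first script makes the cars an interruption of sign memory. In laboratory tasks with dots and colours, that ordering often masks the cost to tracking, even when difficulty is calibrated and tracking is tested first. The evidence comes from small samples, and its extension to driving is a suspicion. Still, you might wrongly conclude that remembering signs does no harm to traffic monitoring.

Choose the second script, because a test of mutual interference needs a shared start and finish. Allow enough time to take in both signs and highlights, and keep the question random and undisclosed until both probes are up. Set each task near 75% correct, and run single-task blocks with the same scenes. If remembering signs does impair monitoring, car accuracy should fall below that baseline.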